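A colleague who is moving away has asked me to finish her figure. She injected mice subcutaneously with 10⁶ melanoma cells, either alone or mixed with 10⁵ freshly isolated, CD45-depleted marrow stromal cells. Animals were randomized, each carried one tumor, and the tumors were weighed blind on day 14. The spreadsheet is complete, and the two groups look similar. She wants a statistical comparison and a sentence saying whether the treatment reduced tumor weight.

A hasty "no suppression" would be misleading if the mice had received too much stroma. The effect can fade at around one stromal cell per tumor cell and vanish at two, so a null in that range calls for another experiment at one per ten.

Her ratio, though, is 10⁵ divided by 10⁶, or 0.1. She is already at the recommended starting dose, so that concern does not apply, and the ordinary analysis is right.

I will plot every mouse, inspect the distributions, and run Welch's t test on log weights if they look suitable. I will give the ratio of geometric means with its 95% confidence interval. If the interval includes one, the sentence will say that no reduction was detected with 10⁵ stromal cells per 10⁶ melanoma cells at day 14.

That would be a believable outcome, since laboratories get mixed results with these cells. I will check how large a reduction the interval still allows before wording the legend, and then send her the figure.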